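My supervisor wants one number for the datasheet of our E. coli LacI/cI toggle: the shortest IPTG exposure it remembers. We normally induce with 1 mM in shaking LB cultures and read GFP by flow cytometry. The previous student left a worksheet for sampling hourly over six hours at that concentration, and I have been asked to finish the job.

The worksheet would only tell me how long switching takes at 1 mM. That dose is enough when IPTG stays in the flask, but a higher one probably disables LacI sooner and more completely. Fivefold more could turn hours into roughly half an hour. Even agreement with a published time at 1 mM wouldn't prove that protein dilution sets the limit.

So I'll run 1, 2.5, 5 and 10 mM for 15, 30 and 60 minutes, with a long exposure as a positive control, and watch for slowed growth. After two washes and several doublings, I'll count cells brighter than the uninduced sample. A pulsed construct without the feedback repressor must end up off before I call anything memory.

We need to agree on a required fraction. Then I'll find the shortest pulse reaching it at each dose, going higher until the benefit stops or growth suffers. I can't predict the gain for our plasmid. The datasheet will need four numbers: duration, concentration, fraction switched and time since washout.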